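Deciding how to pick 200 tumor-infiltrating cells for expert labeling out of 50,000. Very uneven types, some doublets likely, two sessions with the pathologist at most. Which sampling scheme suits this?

I would use cluster-stratified sampling for the first session and uncertainty sampling for the second. Random picking would give you only about one cell from a type at 0.5%, and two sessions leave little room for a full active learning loop.

Beforehand, run scDblFinder or Scrublet on each capture, remove clear doublets and poor cells, and overcluster into 30 to 40 groups using about 30 PCs. In session one, label around 110 cells, roughly three per cluster, with one central and the others spread across the cluster and patients.

Then fit a random forest or class-weighted logistic regression. In session two, spend 60 labels on cells with the smallest gap between their top two probabilities, capped at about five per cluster. Inspect these for high counts and incompatible lineage markers first, because leftover doublets tend to look uncertain. Reject suspects individually rather than backing off to around the 75th percentile of uncertainty, which skips the hardest real cells and, on filtered data, can do worse than random. Use the last 30 on random cells held out as a rough accuracy check, though that will say little about rare types.

Give the pathologist marker summaries for each cell and its neighbors, allow "doublet" and "unsure", and bring ranked spares so that rejects don't waste the session.

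If the second session might fall through, stratify all the training picks up front. If a good atlas exists for this tumor, transfer its labels first and concentrate expert time where they disagree with your clusters.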